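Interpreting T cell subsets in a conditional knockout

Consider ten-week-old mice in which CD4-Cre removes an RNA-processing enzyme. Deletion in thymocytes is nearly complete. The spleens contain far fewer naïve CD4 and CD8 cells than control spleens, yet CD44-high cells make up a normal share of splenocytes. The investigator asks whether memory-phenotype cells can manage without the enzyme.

First suspect that these cells still have the gene. When mutants dwindle, rare undeleted cells can multiply and become CD44-high, even in young mice. Neither normal frequencies nor thymic deletion excludes this. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both lineages, and test each fraction by genomic PCR for floxed and deleted alleles. An undeleted population indicates that mutants failed to persist or compete, and says nothing about their becoming memory cells. Only confirmed deletion in the CD44-high cells themselves supports the idea that they manage without the enzyme.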